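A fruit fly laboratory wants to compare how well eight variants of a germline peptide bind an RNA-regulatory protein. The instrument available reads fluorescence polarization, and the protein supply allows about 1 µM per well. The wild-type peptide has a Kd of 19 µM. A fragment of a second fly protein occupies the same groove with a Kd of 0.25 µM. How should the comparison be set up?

Polarization rises with the tracer's bound fraction, which for dilute tracer is f = P/(P + Kd), where P is protein concentration. At 1 µM protein, labeled germline peptide would be only 5% bound, assuming the dye left it soluble. The second fragment would be half bound at just 0.25 µM.

Anything occupying that groove lowers available protein, and therefore f, whichever peptide carries the dye. So label the tighter fragment, check its solubility and Kd, and leave the germline peptides unlabeled. Confirm displacement with wild type, then fit each variant's curve to the competitive equilibrium.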